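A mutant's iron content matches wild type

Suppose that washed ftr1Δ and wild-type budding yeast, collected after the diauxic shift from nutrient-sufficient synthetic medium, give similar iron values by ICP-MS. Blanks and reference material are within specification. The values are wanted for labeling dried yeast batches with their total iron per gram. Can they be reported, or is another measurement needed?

Similar iron values mislead when they are used to decide whether high-affinity uptake works, because mutants grown like this can retain normal iron while their molybdenum increases. Your labels state only how much iron the material contains. ICP-MS measures that directly, and molybdenum cannot supply the figure.

Subtract the blank from the iron concentration, multiply by the digest volume and any dilution factor, and divide by the dry mass digested. Do this for replicate portions of every batch, and put the mean and its uncertainty on the label.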